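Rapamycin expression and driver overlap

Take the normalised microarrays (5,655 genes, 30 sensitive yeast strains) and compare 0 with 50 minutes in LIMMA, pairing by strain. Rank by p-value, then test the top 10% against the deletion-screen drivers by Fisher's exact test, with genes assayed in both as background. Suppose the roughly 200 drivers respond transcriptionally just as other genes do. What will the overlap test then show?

The test should show no significant enrichment, with an odds ratio near 1. If nearly all 5,655 genes were also assayed in the deletion screen, the top 10% will contain about 565 genes, including roughly 20 of the 200 drivers.

This follows because a driver that responds like any other gene has the same one-in-ten chance of reaching the top tenth. Sampling variation gives a standard deviation of roughly four genes, so an overlap of about 12 to 28 would be unremarkable. A p-value below 0.05 could still arise by chance, in about one such analysis in twenty if genes behave independently. Restricting the background to genes assayed in both experiments keeps the expected overlap from being distorted by genes that could never have appeared on both lists.

The 10% cutoff is arbitrary, but it could hide a real enrichment only if drivers were concentrated in some part of the ranking, such as the very top. Here they are spread through it like other genes. A 5% cutoff would capture about 10 drivers and a 20% cutoff about 40, each just what chance predicts. Moving the threshold changes the counts and their precision while leaving the expected odds ratio near 1.

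None of this implies a weak response to rapamycin. Inhibiting TOR for 50 minutes represses ribosomal protein and ribosome biogenesis genes and induces stress and nitrogen-scavenging genes, and pairing across 30 strains gives LIMMA ample power to detect those changes. Many drivers may therefore be differentially expressed, in the same proportion as other genes.

The deletion screen identifies genes whose loss alters growth in the drug, whereas the arrays identify transcripts that change after exposure. An overlap at chance level means that ranking genes by their expression response is no better than random selection for finding the drivers.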